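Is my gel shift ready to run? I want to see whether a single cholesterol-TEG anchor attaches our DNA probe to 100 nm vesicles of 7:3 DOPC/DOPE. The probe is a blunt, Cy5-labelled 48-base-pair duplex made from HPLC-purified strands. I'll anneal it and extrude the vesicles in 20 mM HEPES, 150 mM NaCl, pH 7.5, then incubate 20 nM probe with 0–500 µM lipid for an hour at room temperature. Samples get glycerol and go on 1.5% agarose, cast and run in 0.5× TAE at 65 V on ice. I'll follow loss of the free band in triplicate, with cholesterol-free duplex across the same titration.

At 500 µM lipid, with roughly 80,000 lipids per vesicle, you have about 6 nM vesicles, or around three probes each if everything binds. Membrane area is therefore plentiful at the top of the titration, and crowding shouldn't hide binding. The separation is also favourable: a 48-base-pair duplex moves easily through 1.5% agarose, while 100 nm vesicles carrying so little charge should stay in or near the well. Following the free band spares you from having to quantify that poorly resolved material.

Could the band disappear without anchoring? Cholesterol conjugates can aggregate or stick to tubes, but a single anchor on a long, charged duplex at 20 nM is unlikely to aggregate much, and your zero-lipid lane gives the baseline for that same molecule. Adsorption through the DNA or Cy5, or simple trapping by lipid in the well, would show in the cholesterol-free titration. You also have no added divalent cations to bridge DNA to these zwitterionic lipids, and HPLC purification should leave little free dye or unanchored strand.

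The move into 0.5× TAE deserves more thought, because the salt drops considerably. A duplex this long will stay paired on ice, and binding has already taken place in 150 mM NaCl, with the same buffer inside and outside the vesicles. Osmotic changes from glycerol or running buffer might make them leak, but your probe sits on the outside and you aren't measuring retained contents.

The remaining risk is that a single cholesterol anchor is reversible, so some probe may come off during the run. That would tend to produce smearing or understate binding, making a negative result inconclusive and any midpoint only an apparent affinity. It would not create a cholesterol-dependent loss of free probe, and your question is simply whether attachment happens. The gel itself is the quickest way to learn whether enough binding survives.

Run it as designed. If the free band falls with increasing lipid while the cholesterol-free band holds steady, you have good evidence that the single anchor attaches your probe.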